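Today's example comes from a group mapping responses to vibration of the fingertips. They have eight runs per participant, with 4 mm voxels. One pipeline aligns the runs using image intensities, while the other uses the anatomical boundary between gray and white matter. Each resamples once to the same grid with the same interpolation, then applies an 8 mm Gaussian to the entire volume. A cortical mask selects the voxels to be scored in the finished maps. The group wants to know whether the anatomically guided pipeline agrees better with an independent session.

Now, you have heard coarse voxels, anatomy and a mask, and you may wonder whether the two pipelines really smooth equally. When would they fail to? They would if one kernel were stopped at tissue borders, by cut graph connections or by a mask used during averaging. That kernel would collect fewer voxels at the same FWHM, and it could score well just by blurring less. We would then need an unsmoothed baseline and a Gaussian matched on noise reduction before crediting anatomy.

But look at where anatomy enters here. It guides alignment, and it tells us where to score. The smoothing itself is the same whole-volume Gaussian on the same grid. Each voxel receives the same set of weights in both pipelines, and masking a finished map cannot change how many voxels went into it. So we can make the ordinary paired comparison.

First, build a reference from the independent session, and use that same reference for both pipelines. Second, fit the same statistical model to both sets of runs, with the threshold and scoring mask fixed beforehand. Third, calculate Dice, which is twice the number of shared active voxels divided by the sum of the two active counts. Calculate correlation and absolute error on the unthresholded maps as well. Fourth, subtract one pipeline's score from the other's within each participant, and report the mean difference with a confidence interval. Finally, inspect the alignments, as you always should, to see whether a few outright failures are driving that difference.

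If the boundary-guided pipeline comes out ahead, the group can say that it improved agreement with the reference under these acquisition and smoothing settings. There is no narrower Gaussian to search for, because the kernels already average the same number of voxels.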